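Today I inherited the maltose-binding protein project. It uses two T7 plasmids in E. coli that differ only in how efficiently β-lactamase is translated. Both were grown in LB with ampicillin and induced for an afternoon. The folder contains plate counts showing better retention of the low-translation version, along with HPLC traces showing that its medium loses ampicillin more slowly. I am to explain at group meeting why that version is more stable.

I should repeat the comparison with ampicillin left out before crediting the longer-lived drug. Selection may end early in induction for both plasmids, whereas the saving from making less enzyme continues. That saving could matter even beside heavy production of maltose-binding protein.

I will grow each strain with and without drug, induced and uninduced, and plate at induction, every few hours and the next morning. Retention is the selective count divided by the plain count. My plates must kill the host and spare all carriers, which may mean using 20 µg/mL for the weak marker.

Then I will compare the gain, new minus original, between the two media. If it shrinks without ampicillin, selection contributes. If it holds, it is independent of selection, and lower burden is the likely but unproven cause. As a cross-check, I will read from the HPLC time points when the drug actually fell below the host's minimum inhibitory concentration.

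For now, my slides will offer burden as the leading hypothesis and show drug stability separately.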